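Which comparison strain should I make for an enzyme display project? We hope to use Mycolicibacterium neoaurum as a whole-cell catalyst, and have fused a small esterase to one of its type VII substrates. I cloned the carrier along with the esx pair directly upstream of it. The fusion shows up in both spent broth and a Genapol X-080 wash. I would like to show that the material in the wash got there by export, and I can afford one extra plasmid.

Best answer: Remove both esx genes, keeping the promoter, ribosome-binding site and entire fusion unchanged. A secretion motif substitution is tempting, but it can empty the broth while leaving the wash band undiminished, making exported enzyme look like contamination. Removing the pair can eliminate both signals. This rests on one substrate in another species, so blot cells, broth, wash and washed pellet from both strains, including lysis and native surface markers. Trust the control only if the fusion remains clearly detectable in cells and disappears from both wash and broth.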